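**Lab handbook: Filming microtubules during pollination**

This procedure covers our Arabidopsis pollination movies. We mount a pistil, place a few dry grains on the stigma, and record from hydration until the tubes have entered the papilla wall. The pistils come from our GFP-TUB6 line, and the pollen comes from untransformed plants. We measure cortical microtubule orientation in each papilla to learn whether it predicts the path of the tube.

1. Identify the labelled cell. Tagged tubulin stays largely diffuse inside Arabidopsis pollen grains, where a MAP4 binding-domain reporter is needed. Our signal comes from papillae, which are somatic cells.
2. Use GFP-TUB6 as usual, because tagged tubulin labels somatic arrays well and a binding domain would add a risk of bundling.
3. Confirm distinct filaments in an unpollinated papilla, since labs report mixed results with markers.
4. Pollinate, collect cortical stacks, and measure filament angles against the papilla's long axis, so that cells and tube paths can be compared.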